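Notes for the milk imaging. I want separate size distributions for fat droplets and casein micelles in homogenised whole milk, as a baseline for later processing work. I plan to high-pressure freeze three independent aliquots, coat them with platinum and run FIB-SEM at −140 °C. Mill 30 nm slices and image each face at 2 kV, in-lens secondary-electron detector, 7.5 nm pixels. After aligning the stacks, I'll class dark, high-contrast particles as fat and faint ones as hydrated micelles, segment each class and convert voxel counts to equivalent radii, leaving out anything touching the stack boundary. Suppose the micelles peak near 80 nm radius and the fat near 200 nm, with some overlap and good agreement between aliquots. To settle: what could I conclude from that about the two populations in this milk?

Each image shows a freshly milled face of a solid frozen block. At 2 kV, the in-lens detector mainly collects secondary electrons from close to that face, and contrast reflects local composition and charging. Lipid differs strongly from the surrounding vitrified water and looks dark. Casein micelles are mostly water, so they differ little from their surroundings and look faint.

Could a fat droplet look faint simply because most of it has been milled away? That would require the remnant to be thinner than the depth contributing to contrast, roughly a few tens of nanometres at most. A droplet of 200 nm radius spans about 13 slices, and a micelle of 80 nm radius spans about five. Even a fat droplet as small as a typical micelle would therefore show several faces with plenty of lipid beneath them. Fading should be confined to about one slice at the end of a particle, and thinning gives no reason for a micelle to turn dark. In an aligned stack, a faint cap belongs to the dark body in the adjacent slices. It may shift the boundary slightly, but it will not create a separate population five slices deep. Classing whole particles by contrast is sound at these sizes.

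I could conclude that this milk contains two distinguishable populations: casein micelles with a number-weighted modal radius near 80 nm (160 nm diameter), and fat droplets near 200 nm (400 nm diameter). The typical droplet has about 2.5 times the radius and roughly 16 times the volume of the typical micelle. Both sizes are reasonable for homogenised milk. The overlap means that the smallest droplets are similar in size to the largest micelles, which is expected, and agreement among the three aliquots shows that the measurement is repeatable. Keep both distributions as the baseline, and use the same imaging and segmentation settings for the processed samples.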